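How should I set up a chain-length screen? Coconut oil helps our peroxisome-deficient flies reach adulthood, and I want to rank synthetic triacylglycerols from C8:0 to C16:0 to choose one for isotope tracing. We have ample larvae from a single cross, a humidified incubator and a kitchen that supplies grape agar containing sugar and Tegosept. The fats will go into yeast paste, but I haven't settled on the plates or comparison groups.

Genetic background often muddles a ranking, but drawing all the mutants from one cross deals with that. Look instead at whether anything in the surroundings presses on the animals' existing weakness. When it does, a screen can end up ranking how well each compound is tolerated alongside that pressure, with useful compounds scoring zero.

Tegosept is nipagin, an antifungal that can harm mitochondria, which are already impaired in your mutants. Even in the agar under the paste, it can hide rescue by synthetic C12:0 and C14:0 fats. Mild toxicity from the preparations may add to the mitochondrial stress, though that hasn't been established. Coconut oil rescues regardless, so it won't warn you that you are losing good candidates. Whether other chain lengths suffer equally needs checking.

Ask the kitchen for two fresh batches of agar that differ only in whether Tegosept is added. On both, run plain paste, 5% coconut oil and every candidate, without altering dose or delivery between batches. Put healthy larvae on the same diets, since even a small dip in their survival suggests a cost that could offset rescue. Begin with five plates of 25 first-instar larvae per condition, and log microbial growth. Rank each fat by its gain over plain paste on the same agar, and don't drop or reformulate any until you have seen it perform without Tegosept.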